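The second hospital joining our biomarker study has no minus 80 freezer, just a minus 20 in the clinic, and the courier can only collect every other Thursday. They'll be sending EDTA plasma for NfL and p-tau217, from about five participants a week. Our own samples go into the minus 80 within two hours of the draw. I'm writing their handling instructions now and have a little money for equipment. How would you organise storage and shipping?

I'd store the plasma at minus 20 and ship it on dry ice at every collection. NfL is very stable, and a fortnight should also be fine for p-tau217, though the evidence there is thinner.

Have them match your tubes and processing, typically 2,000 g for ten minutes, with 0.5 mL polypropylene aliquots frozen within two hours. They should record draw, spin and freezing times.

Spend the money on an alarmed temperature logger and, if theirs is frost-free or frequently opened, a small manual-defrost laboratory freezer. Repeated warming is the main risk.

Each shipment will cover about ten participants. Send it as UN3373 with 5 to 10 kg of dry ice, labelled UN1845, and confirm who supplies the ice and who will transfer the tubes to your minus 80 by Friday. Hold one aliquot per person until the next collection in case a box is lost, flagging its longer storage. If a collection is missed, everything stays frozen on site.

To check comparability, split plasma from about ten of your participants, including some with raised p-tau217. Store it at minus 80 or at minus 20 for two and four weeks, then assay everything together. A consistent loss above about 10% would justify a benchtop minus 80.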